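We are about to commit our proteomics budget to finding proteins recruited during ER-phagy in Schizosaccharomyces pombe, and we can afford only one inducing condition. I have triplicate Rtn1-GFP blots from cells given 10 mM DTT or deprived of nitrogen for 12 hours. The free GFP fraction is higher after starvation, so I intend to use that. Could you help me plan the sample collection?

First, recheck your choice of inducer with a measurement that needs no proteolysis. DTT can inhibit the vacuolar proteases that release GFP, so your blots could have put the stronger condition second.

1. Split a fusion-defective fsc1Δ culture into untreated, 10 mM DTT and nitrogen-free flasks for 12 hours.
2. Fix with 1% glutaraldehyde and 4% potassium permanganate for thin-section electron microscopy.
3. Count double rings, which are autophagosomes enclosing a membrane ring, in more than 50 consistently selected cells per condition. Report them per cell, remembering that their ER origin is inferred from appearance.
4. In fusion-competent cells, image Rtn1-GFP with Cpy1-mCherry. Divide background-corrected vacuolar GFP by whole-cell GFP and subtract the untreated value. This delivery estimate is pH-sensitive and unvalidated.

Collect your proteomics replicates, with matched untreated controls, under whichever condition gives more capture and delivery. Keep the dose and time you tested. Evidence for a reversed ranking is thin, so starvation may still win, but the blots alone cannot justify spending the budget on it.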